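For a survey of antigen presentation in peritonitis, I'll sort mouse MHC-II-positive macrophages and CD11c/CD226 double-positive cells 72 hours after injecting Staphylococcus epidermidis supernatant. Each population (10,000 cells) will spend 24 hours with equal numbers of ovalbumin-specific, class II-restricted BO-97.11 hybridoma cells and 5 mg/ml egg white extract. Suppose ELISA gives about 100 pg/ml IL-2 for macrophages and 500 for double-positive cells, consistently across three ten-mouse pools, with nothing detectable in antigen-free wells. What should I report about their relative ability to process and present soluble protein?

The hybridoma releases IL-2 when it meets ovalbumin peptide on MHC II, and it needs little costimulation. Its response therefore reflects the combined result of uptake, processing and display.

Ovalbumin can enter through the mannose receptor, so could the macrophages simply have less of that receptor? This would matter most at low antigen concentrations, where receptor capture gives a large advantage. Your extract supplies ovalbumin at very roughly milligram-per-millilitre levels for 24 hours. Receptor uptake should be saturated, and fluid-phase pinocytosis, at which macrophages excel, should deliver ample protein regardless. Receptor abundance is thus an unlikely explanation for the gap.

Report that both populations process and present soluble protein on MHC II, and that the CD11c/CD226 double-positive cells do so more effectively. With equal cell numbers, they elicited about five times as much IL-2 from ovalbumin-specific cells (500 versus 100 pg/ml), consistently across three independent pools, with none detectable without antigen. Attach the fivefold figure to IL-2 output, since the hybridoma's response is not linear in peptide displayed.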